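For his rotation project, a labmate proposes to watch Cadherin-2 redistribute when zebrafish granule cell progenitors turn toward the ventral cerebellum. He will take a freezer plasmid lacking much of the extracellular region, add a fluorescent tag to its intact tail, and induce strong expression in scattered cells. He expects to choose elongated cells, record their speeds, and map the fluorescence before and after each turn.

The plasmid needs replacing. An ectodomain deletion with the tail left on makes a dominant negative, and strongly expressing progenitors fail to join chains. They stay polarized, so choosing elongated cells would hide the trouble. Speed is no safeguard either, because granule cells deprived of Cadherin-2 around migration onset move at normal rates while straying individually.

He should build a version missing EC2–EC4 whose tail is replaced by mCherry. Bright cells migrate normally with that combination, whereas either deletion alone is of unknown sufficiency. After heat-shock induction near the start of migration, he should film bright cells among non-expressing ones and compare whether they leave, form chains and hold course. Should they lag or veer, lower expression is worth trying, followed by the same comparison.

He also needs a membrane counterstain, and confirmation that the reporter colocalizes and co-immunoprecipitates with differently tagged full-length cadherin. His maps will still describe the reporter, since correspondence with native protein hasn't been established. I recommend proceeding with the new construct and keeping the freezer plasmid as the disruption control.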